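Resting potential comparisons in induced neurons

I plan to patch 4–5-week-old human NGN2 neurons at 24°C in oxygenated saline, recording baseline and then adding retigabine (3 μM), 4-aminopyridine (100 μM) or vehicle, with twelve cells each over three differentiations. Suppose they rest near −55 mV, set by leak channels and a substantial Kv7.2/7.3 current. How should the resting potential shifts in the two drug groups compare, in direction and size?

The usual expectations for these drugs come largely from rodent neurons and expressed channels, and they depend on which channels are available at rest. Young NGN2 neurons can have little M-current, but you've stipulated a substantial one, and −55 mV lies on the foot of its activation curve. Retigabine at 3 μM should shift that curve negative by very roughly 10 to 20 mV, opening more channels and pulling the cell towards the potassium reversal potential. Recording at 24°C slows gating but doesn't prevent this.

One concern is whether 4-aminopyridine also acts on Kv7, which would spoil it as a comparison. It would need to change a sizeable fraction of the resting M-current, but Kv7.2/7.3 is largely insensitive at 100 μM, and any direct effects are mainly a concern at millimolar concentrations. At your dose it chiefly blocks Kv1 and Kv3 channels. Kv3 is essentially closed at −55 mV, and although Kv1 can contribute near rest in some neurons, it isn't a major contributor in the cells you describe. Increased transmitter release could add synaptic noise, so measure between events.

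The other property to consider is that these cells often have higher input resistance than mature neurons, making them more sensitive to seal leak and to M-current rundown during whole-cell recording. Over a short application with a good seal, that drift should be small beside the retigabine response, and your time-matched vehicle group will measure it.

I would expect retigabine to hyperpolarise the cells clearly, by roughly 5 to 10 mV, with a fall in input resistance. The effect limits itself as hyperpolarisation closes channels and reduces the driving force. With 4-aminopyridine, expect little or no shift relative to vehicle, at most a depolarisation of roughly 1 to 2 mV, even if spikes broaden. Retigabine's shift should be much the larger.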